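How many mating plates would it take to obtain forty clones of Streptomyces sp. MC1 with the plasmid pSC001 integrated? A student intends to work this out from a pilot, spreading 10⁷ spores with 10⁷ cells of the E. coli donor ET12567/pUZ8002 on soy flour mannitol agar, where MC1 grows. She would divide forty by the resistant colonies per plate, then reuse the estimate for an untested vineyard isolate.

A true clone appears only when a recipient takes up the plasmid, integrates it and grows under selection. The expected count is therefore C = N × f, where N is the number of spores and f is the fraction completing every step under those mating conditions. Forty clones require 40/C plates.

Ordinary growth does not reveal f. For MC1 with pSC001, soy flour mannitol agar yields no clones, so the pilot would leave her dividing by zero. Casein starch agar does yield them, and there the donor S17-1 typically gives 10 to 30 times more than ET12567/pUZ8002, cutting the plates needed by the same factor.

Thus f belongs to a combination of strain, plasmid, agar and donor, and MC1's value cannot predict the vineyard isolate's. That isolate needs both donors on both agars, with 10 mM MgCl₂ and equal inputs from one spore batch. Calculate C as the day-ten count times the fraction confirmed by PCR across both plasmid–chromosome junctions.

She should pilot MC1 with S17-1 on casein starch agar, and size the vineyard experiment from its own four pairings.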